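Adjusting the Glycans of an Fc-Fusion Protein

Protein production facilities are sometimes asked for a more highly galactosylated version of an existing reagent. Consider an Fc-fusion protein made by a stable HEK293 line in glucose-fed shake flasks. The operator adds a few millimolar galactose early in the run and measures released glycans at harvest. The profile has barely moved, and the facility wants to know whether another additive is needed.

Galactose has so far failed under only one regimen. In CHO cultures, a precursor that does little on top of full glucose can work when it supplies much of the fed sugar. Results differ among laboratories, and ratio has not been separated from dose and timing, so HEK293 cells need their own check.

Hold total sugar constant and substitute galactose for 10, 21, 42 or 83% of the glucose mass at every feed. Include glucose-only flasks and flasks given matching galactose additions with undiminished glucose. Reduce any share that exhausts glucose, and adopt the lowest effective share with acceptable yield.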